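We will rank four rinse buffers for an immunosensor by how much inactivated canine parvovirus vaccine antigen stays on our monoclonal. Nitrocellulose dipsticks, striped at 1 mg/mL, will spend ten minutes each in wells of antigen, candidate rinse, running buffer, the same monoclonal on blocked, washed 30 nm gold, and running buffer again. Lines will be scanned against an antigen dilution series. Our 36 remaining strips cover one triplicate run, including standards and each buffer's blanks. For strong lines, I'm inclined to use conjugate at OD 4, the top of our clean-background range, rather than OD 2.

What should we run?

The main risk with OD 4 is that dark lines could compress differences between buffers. However, the standards receive the same conjugate, so any flattening will be visible in the dilution series. Background is already known to be clean at that concentration, and OD 2 could push the poorest-retaining buffers towards the detection limit. Comparing both concentrations would sacrifice replication in the only run available.

Using one monoclonal on both sides should work, because parvovirus capsids carry many copies of each epitope. Antigen and gold arrive separately, with washes between them, so free antigen is unlikely to consume the conjugate and produce a hook effect. Washing the conjugate likewise removes most competing free antibody.

The candidate rinses could mislead if they altered gold stability or binding, since the test strips would then develop under different conditions from the standards. The intervening ten minutes in running buffer should largely remove that difference, and each buffer's blanks will expose any remaining false signal. Some antigen may dissociate during the later steps, but those are identical across strips and are unlikely to reorder the buffers. A harsh rinse could also remove or damage capture antibody, which blanks would not reveal. Nothing stated suggests such conditions, though the result will strictly describe retention on antibody adsorbed to nitrocellulose.

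I would run the planned triplicate at OD 4, with the sequence, standards and blanks unchanged, and rank the buffers by their blank-corrected line intensities read against the dilution series.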